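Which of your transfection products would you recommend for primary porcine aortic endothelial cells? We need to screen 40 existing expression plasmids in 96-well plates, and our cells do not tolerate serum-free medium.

I'm an AI assistant and don't sell any products, but my first choice would be Lipofectamine 3000 from Thermo Fisher, which can be added to cells in serum-containing medium. Only the complexes are made serum-free, so your cells stay in complete medium throughout. I'd compare it with jetOPTIMUS from Polyplus, which also works in serum. If both are too harsh, FuGENE HD or TransIT-LT1 is usually gentler, though often less efficient. Ask the suppliers for samples.

Seed early-passage cells at about 8,000 to 10,000 per well in 100 µl on gelatin, aiming for about 80% confluence the next day. For each well, combine 25 ng DNA and 0.05 µl P3000 in 5 µl Opti-MEM with 0.15 to 0.3 µl lipid in another 5 µl, made as master mixes. Wait 10 to 15 minutes, then add it to the cells. Leave out any heparin during transfection, as it disrupts the complexes. Change the medium after four hours and read at about 48 hours.

Before the screen, run one GFP plate with 25, 50 and 100 ng DNA against two or three reagent ratios, scoring both positive cells and survival. Include your largest plasmid too. Something like 10 to 30% positive would be a reasonable result in primary endothelium, and more DNA often just adds toxicity.

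Innate sensing of the plasmid can also suppress expression, so include wells with the TBK1/IKKε inhibitor MRT67307, which works in complete medium. Add it just before the complexes, replenish it at the medium change and wash it out at 24 hours. The dose for human endothelium is 5 µM, but pig cells may respond differently, so compare 0, 2 and 5 µM. If it helps, use it on every well, controls included. Avoid it for inflammation, autophagy or metabolism readouts, which it can alter.

For the screen itself, use endotoxin-free preps diluted to the same concentration. Forty plasmids in triplicate fit on three plates with the outer wells filled with PBS, leaving room for empty vector, GFP and reagent-only controls on each. Co-transfecting a fluorescent marker at a tenth of the DNA lets you analyse only the transfected cells. Confirm hits in a second cell isolate.

If your readout needs most cells to express, as barrier assays do, use 96-well nucleofection, which takes your existing plasmids and needs only minutes out of serum. Lentivirus usually means recloning, so I'd save it for the hits.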